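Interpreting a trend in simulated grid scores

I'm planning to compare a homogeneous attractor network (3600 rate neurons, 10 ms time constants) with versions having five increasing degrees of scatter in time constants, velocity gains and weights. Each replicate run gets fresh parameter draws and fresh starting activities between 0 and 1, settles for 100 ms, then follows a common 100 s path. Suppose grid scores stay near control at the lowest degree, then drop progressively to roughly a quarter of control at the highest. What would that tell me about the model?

The obvious reading is that the network tolerates a little heterogeneity, but that its grid firing deteriorates progressively as the scatter grows. This makes mechanistic sense. Path integration relies on the activity pattern moving equally easily to any position on the sheet. Uneven weights create preferred positions, while uneven gains and time constants make the pattern's motion less faithful to the path, so firing fields blur or shift.

Could the starting activities have produced the trend instead? They can influence the pattern's phase, orientation and defects, so a single unlucky start could give a low score. To explain your result, however, bad starts would have to become steadily more common at higher degrees of scatter. You draw them afresh for every replicate, from the same distribution in every condition, so they contribute variation between runs without favouring any group. Grid scores are also largely insensitive to phase and orientation. An ordered decline across five levels to a quarter of control is very unlikely to arise from those draws. If heterogeneous networks more often settle into defective patterns from equivalent starts, that is itself an effect of heterogeneity. The common path also removes differences in arena sampling.

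The straightforward reading therefore holds. In this model, combined scatter in time constants, gains and weights degrades hexagonal spatial firing in a graded way, with little effect at the lowest degree and severe disruption at the highest.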